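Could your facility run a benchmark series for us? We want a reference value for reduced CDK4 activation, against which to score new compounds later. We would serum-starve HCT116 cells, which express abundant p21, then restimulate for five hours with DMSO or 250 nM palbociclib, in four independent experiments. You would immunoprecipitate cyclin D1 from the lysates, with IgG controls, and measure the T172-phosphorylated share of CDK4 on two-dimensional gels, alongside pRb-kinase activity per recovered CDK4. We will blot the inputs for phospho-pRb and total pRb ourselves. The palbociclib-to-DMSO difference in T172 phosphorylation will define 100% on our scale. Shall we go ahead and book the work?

Your scale divides every future result by the palbociclib effect on T172, so that effect has to be large and in the expected direction. Palbociclib became the standard CDK4 control through assays of downstream output, such as pRb phosphorylation and cell-cycle entry. It works there because it occupies the ATP site while the cells are exposed. T172 phosphorylation lies upstream and is supplied by an activating kinase, principally CDK7, which palbociclib does not meaningfully inhibit at 250 nM. CDK4 can therefore be fully inhibited and still carry its activating phosphate.

Could the drug lower T172 indirectly? Reduced feedback through CDK2 might contribute, but five hours after restimulation is early to rely on that. Abundant p21 offers no reassurance either, since it stabilises cyclin D1–CDK4 complexes, and complexes bound by this family of proteins can be relatively insensitive to palbociclib. The phosphorylated share could stay level, or even rise if the drug stabilises phosphorylated complexes.

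The kinase assay would not rescue the benchmark. A reversible inhibitor can wash away during immunoprecipitation, leaving normal or increased activity on the beads. Your input blots could meanwhile show a convincing fall in phospho-pRb, which would confirm drug action without showing reduced activation. IgG controls cover nonspecific recovery, normalising to CDK4 covers yield, and four experiments give reasonable precision, but you could still end up with a precisely measured denominator near zero.

A reference for this scale should act on the phosphorylation step itself. Leaving cells starved is tempting, but it may also reduce cyclin D1 and change the pool we recover. Inhibiting CDK7 during restimulation is more direct, although it too could lower cyclin D1 through effects on transcription.

Please don't book the four-experiment series yet. We should first run one pilot comparing DMSO with a selective CDK7 inhibitor added at restimulation. If the T172 share falls clearly and enough CDK4 is recovered to quantify it, we will run the series with that as your 100% reference. If it does not, score new compounds as a percentage reduction from their matched DMSO controls.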